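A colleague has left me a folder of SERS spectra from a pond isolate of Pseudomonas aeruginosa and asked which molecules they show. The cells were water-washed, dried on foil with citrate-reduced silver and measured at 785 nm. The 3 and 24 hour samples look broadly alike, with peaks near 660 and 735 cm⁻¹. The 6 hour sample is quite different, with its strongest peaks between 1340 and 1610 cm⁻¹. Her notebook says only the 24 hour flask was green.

The obvious move is to assign everything to purines and discard the middle sample as badly washed. Pigment seems ruled out because the greenest flask gave an ordinary spectrum. But colour reports on the broth, whereas drying apparently releases what the cells themselves were holding. Pyocyanin could dominate at six hours alone.

I will therefore overlay her spectra on pyocyanin and nucleobase standards made with our silver, looking at the full pattern, including 1350, 1560 and 1600 cm⁻¹.

I will also repeat her three harvests in triplicate on three days, starting at OD 0.15. Each gets adjusted to OD 0.3 and plated, since unequal loading can change band ratios. Washing, drying time and averaging around the ring will stay fixed.

The filtered last wash will show whether washing failed, alongside medium and colloid blanks. Supernatant from cells left wet in colloid will show whether drying matters.

If only dried late exponential cells match the pigment, I will assign pyocyanin. Its intracellular source remains an inference, and I cannot extend the timing to other isolates.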